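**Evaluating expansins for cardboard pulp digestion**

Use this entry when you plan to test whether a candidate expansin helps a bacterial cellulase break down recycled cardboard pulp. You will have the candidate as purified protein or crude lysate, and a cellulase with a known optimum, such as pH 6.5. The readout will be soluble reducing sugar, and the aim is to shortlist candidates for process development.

1. Set up the optimum and about one pH unit either side, here 5.5, 6.5 and 7.5. The optimum alone can miss a helper, as it does with EXLX1, which stimulates cellulose grafting by Equisetum hetero-trans-β-glucanase appreciably only away from that enzyme's optimum. Other pairs are not known to do this, but covering the possibility is inexpensive.
2. Read the pH of mock mixtures containing pulp, because the ingredients can shift it.
3. Choose a cellulase dose and time that keep sugar release linear throughout, since a plateau conceals differences in rate.
4. Run candidate and matched control in triplicate at every pH, because baseline activity changes with pH. Pair crude lysates with empty-vector lysate to account for other cell components.
5. Subtract inactivated-cellulase blanks to remove background sugar.
6. Record both candidate minus control and candidate divided by control at each pH, as a low denominator can make a trivial gain look large.
7. Shortlist every candidate with a clear gain at any pH, and pass that pH on to the development team.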